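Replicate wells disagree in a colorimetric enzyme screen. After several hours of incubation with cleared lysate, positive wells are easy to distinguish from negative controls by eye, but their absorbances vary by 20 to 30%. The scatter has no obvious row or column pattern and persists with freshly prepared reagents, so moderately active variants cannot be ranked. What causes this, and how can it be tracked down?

The likeliest cause is that replicate wells contain different amounts of active enzyme, because growth, expression and lysis all vary between small cultures. If the replicates already share one lysate, suspect the optical reading or the transfer instead.

One plate will separate these. Run eight wells from independent cultures of one clone, eight from a single pooled lysate, and eight containing pooled, finished reaction mixture. Read at the assay wavelength and at one where the product should not absorb, such as 700 to 750 nm, then shake and reread.

- If only the independent cultures scatter, the problem is growth or lysis. Inoculate from saturated starters, use breathable seals, and standardize induction and pellet resuspension. Normalizing to harvest OD helps with growth differences, while total soluble protein also reflects lysis.
- If the finished mixture scatters, or values shift after shaking, look for precipitate or bubbles. Both colored products and lysate proteins can come out of solution over several hours, raising the reference reading. Spin the plate at about 3,000 g for 10 minutes and read a fixed volume of supernatant in a fresh plate. If the pellet is colored, dissolve the product first, for example with DMSO, or you will discard the signal.
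- If the pooled lysate scatters but the finished mixture does not, look at pipetting and mixing. Dilute the lysate so that you transfer at least 20 µL, use a master mix, and seal well. When sampling individual lysates, stay clear of the debris pellet.

Evaporation and temperature gradients are less likely, since they usually produce edge patterns.

Once the scatter is around 10%, run a time course and choose a reading time within the linear range, because long incubations make good and moderate variants look alike. Include several parent wells on every plate. If the scatter persists, use the screen only to pick hits, then rank those in triplicate by HPLC or GC.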